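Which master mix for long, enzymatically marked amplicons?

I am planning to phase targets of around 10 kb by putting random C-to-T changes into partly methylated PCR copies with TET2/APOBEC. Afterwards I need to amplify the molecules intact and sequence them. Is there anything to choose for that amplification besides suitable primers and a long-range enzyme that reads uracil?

Best answer: The natural choice is plain dNTPs, since the marking is finished, but they amplify such long converted DNA poorly or not at all. Including 5-methyl-dCTP makes amplification efficient without altering the marks. Use it here too, just as you do for the partly methylated copies.

This was seen in passing at just one locus, and nobody knows the mechanism. Run the same converted sample with and without it, equalising total cytosine nucleotide, magnesium and cycling. Stay with it if you get more full-length product, and drop it if plain dNTPs are no worse.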